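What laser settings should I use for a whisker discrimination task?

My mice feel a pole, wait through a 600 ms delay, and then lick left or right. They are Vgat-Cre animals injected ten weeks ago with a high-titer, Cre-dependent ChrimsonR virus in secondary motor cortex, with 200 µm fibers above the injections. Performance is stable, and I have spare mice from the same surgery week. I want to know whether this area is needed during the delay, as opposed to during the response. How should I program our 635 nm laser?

Most people would copy 40 Hz from a channelrhodopsin-2 protocol, or work out a pulse spacing from opsin and GABA-A decay times. Either can give about four times the rate you need, because the circuit can recover far more slowly than its channels and synapses. A fast train can keep cortex suppressed into the response period, so a licking deficit would look like a delay deficit. Ramping the light down addresses rebound, but don't count on it to cure this.

You want the lowest rate that silences the area, and your spare mice can tell you what that is.

1. Start at 10 Hz, with 2 ms pulses and 2 mW at the patch cable tip.
2. Record from awake mice with an optrode whose fiber ends 200–300 µm above the electrode tip.
3. Try 5, 10, 20 and 40 Hz, about 20 times each. Collect about 4 s of baseline, a 600 ms train and several seconds afterward.
4. For suppressed units, compute suppression = 1 − (train firing rate / baseline firing rate). Also measure spikes between pulses, rebound and time to regain baseline.
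5. Take the slowest train that gives nearly complete suppression, provided recovery is brief relative to your response period. Go slower if inhibition lingers and faster if spikes return between pulses. If no rate does both jobs, vary power and pulse width.
6. During behavior, interleave trials with light in the intertrial interval. Choices should be unchanged, though this cannot exclude spillover from delay to response.

Calibrate any additional region separately. The superior colliculus, for instance, should start at 20 Hz. If two sites share a laser, use the lower rate, report the other site as partly silenced, and match the settings in single-site comparisons.

These starting values rest on little evidence, so rely on the recovery time you measure yourself.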